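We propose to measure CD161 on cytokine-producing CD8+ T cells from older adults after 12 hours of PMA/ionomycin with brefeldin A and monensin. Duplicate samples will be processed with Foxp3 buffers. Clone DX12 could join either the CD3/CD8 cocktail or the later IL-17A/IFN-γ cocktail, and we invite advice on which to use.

Your classification relies on a marker withstanding severe treatment. Where treatment dims a marker, cells that are still present go uncounted. Cultured mouse hair cells given high-dose cisplatin, for instance, seem to vanish because their identifying protein fades, probably through reduced synthesis.

Here PMA/ionomycin depletes surface CD161, so the first option would understate the CD161+ share of producers, a deficit that might be blamed on age.

Choose the second. CD161 is apparently internalized, and DX12 recovers at least part of the signal in fixed, permeabilized cells. After Fc blocking, incubate it with the cytokine antibodies in permeabilization buffer for 30 minutes at 4°C. Include identically handled unstimulated cells, and describe the endpoint as surface plus intracellular CD161.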